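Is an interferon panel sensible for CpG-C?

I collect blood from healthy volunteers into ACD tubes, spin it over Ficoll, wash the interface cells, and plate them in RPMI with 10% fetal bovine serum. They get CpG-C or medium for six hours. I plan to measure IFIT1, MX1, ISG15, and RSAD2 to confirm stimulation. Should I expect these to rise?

Yes. The time to doubt that prediction is a short stimulation of ACD whole blood. There, oligonucleotides such as CpG-C and ORN-8L can give mostly IL-1/NF-κB transcripts without evident interferon, even though the small molecules R837 and R848 induce it. Reports vary between labs, so that format needs a pilot.

Your Ficoll spin and washes give you isolated mononuclear cells, in which CpG-C is a well-established interferon inducer. Keep your panel, divide each gene's normalized expression by its value in that donor's medium well, and confirm rises of at least twofold in your first run.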